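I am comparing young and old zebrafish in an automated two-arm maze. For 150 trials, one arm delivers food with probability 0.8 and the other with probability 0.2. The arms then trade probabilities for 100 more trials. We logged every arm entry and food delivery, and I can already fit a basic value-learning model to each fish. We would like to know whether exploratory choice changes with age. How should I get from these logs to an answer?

The standard analysis counts entries into the lower-valued arm, but after your reversal that is usually the arm the fish has practised entering. Stronger habit therefore raises the count even if exploration is unchanged. Waiting for the fitted values to catch up will not rescue it, because habit can linger for dozens of trials longer.

1. Label each fish's preferred arm before reversal as old. Extract both arms' values, Q, before every choice.

2. After reversal, calculate the proportion of old-arm entries among trials with Q(old) < Q(new), and of new-arm entries among trials with Q(new) < Q(old). State both denominators. The first proportion blends habit and exploration. The second opposes habit, but uses few trials and may reflect quick relearning.

3. Calculate the lower-valued entry rate before reversal, once learning has flattened. This is your cleaner measure, because habit and value point to the same arm. A generally more random age group should score higher in both phases. An excess limited to the old arm after reversal, particularly in unfed streaks, suggests habit or slow relearning.

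4. Add a choice trace for each arm, starting at zero. After each trial, apply H ← H + η(c − H), with c equal to 1 for the entered arm and 0 for the other. Fit all 250 trials with P(old) = logistic(βΔQ + κΔH), subtracting new from old. Estimate η, since remembering only the last entry misses slow habits.

5. Cross-validate hierarchical models that let age affect β, κ or learning rates. A lower β means more random choices, and a higher κ means stronger habit.

6. Test the procedure, as it is not an established correction. On your exact schedule, simulate groups differing only in habit, then only in randomness, and repeat everything above. If the two cases look alike, call your result a "lower-value choice rate" and present both interpretations.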